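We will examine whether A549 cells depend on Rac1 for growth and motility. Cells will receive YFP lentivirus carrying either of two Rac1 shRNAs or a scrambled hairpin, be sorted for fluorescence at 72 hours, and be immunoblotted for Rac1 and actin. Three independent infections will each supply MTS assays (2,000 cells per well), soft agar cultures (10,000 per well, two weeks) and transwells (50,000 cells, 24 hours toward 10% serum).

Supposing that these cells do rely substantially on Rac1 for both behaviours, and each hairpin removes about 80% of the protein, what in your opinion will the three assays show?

I'll start with what the hairpins could do besides removing Rac1. Either could silence unintended transcripts or burden the small RNA machinery, making cells grow and move poorly. To mislead me, though, two different sequences would both have to produce substantial defects that the scrambled hairpin does not. That is possible, but with 80% knockdown in cells that really depend on Rac1, it is more likely to make the two effects somewhat unequal than to change their direction.

The virus, any transduction enhancer, YFP and sorting can all stress cells, but the control shares those exposures. YFP contributes negligible absorbance beside MTS formazan. Trypsinisation and replating might hit depleted cells harder because Rac1 supports spreading, yet A549 cells with residual Rac1 should still attach to culture plastic in serum. MTS reports reducing activity, which could shift somewhat per cell, but it would have to rise substantially to hide a real growth defect. Agar removes anchorage, as intended, and gives me a growth readout independent of that chemistry. Integrated hairpins should keep working for two weeks, although weakly silenced cells may supply some colonies.

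In the transwell, serum is a mitogen as well as an attractant, so faster division could inflate the control count. With a doubling time of roughly a day, even complete arrest would give only about a twofold difference, and partial slowing in freshly plated cells should give much less. That could exaggerate the motility defect modestly. The membrane also demands adhesion and protrusion through its pores, but those are part of the Rac1-dependent behaviour being tested.

I therefore expect both hairpins to reduce all three readouts relative to scrambled: a more slowly rising MTS signal, fewer and smaller soft agar colonies, and fewer cells on the underside of the transwell. The reductions should be clear but incomplete, and need not equal the 80% loss of protein.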